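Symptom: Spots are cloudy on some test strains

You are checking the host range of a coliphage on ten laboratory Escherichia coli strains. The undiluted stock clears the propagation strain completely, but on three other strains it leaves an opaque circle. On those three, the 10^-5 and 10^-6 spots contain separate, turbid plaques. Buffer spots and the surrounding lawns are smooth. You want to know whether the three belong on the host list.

The separate plaques in the dilute spots decide the matter. Each arose through repeated rounds of infection on the test strain, so the phage replicates there, however cloudy the strongest spot looks.

An opaque circle is unresolved when dilution yields no plaques at all. In that case you would measure titre change in broth, because the plate cannot separate non-productive damage from replication without plaques. Your three strains need no such follow-up, so score them as usual.

1. Count the plaques at a dilution where they are distinct, using oblique light if they are faint.
2. Divide the count by the product of the spotted volume in mL and the dilution to obtain the titre.
3. Divide this by the same stock's titre on the propagation strain to obtain the efficiency of plating.
4. List all three as hosts, giving their efficiencies and noting that the plaques are turbid.

Turbidity means that some bacteria grow within the spot. If you also need to know how well the phage suppresses a culture, run killing curves.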